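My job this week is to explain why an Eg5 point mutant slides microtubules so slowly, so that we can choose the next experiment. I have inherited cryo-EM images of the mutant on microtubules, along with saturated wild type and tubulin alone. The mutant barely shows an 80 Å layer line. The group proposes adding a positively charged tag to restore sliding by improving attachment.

I should measure bound motor in real-space averages before endorsing the tag. That line also fades when attached heads rock about, so we could be repairing an attachment defect that does not exist.

I will average aligned segments without choosing well-coated ones, scale to the wall, and integrate the whole outer halo, setting tubulin alone to zero and saturated wild type to one. A high value would point me toward disorder instead. Since this scale is unproven, I will back it with co-sedimentation in matching nucleotide and buffer, including a microtubule-free control.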